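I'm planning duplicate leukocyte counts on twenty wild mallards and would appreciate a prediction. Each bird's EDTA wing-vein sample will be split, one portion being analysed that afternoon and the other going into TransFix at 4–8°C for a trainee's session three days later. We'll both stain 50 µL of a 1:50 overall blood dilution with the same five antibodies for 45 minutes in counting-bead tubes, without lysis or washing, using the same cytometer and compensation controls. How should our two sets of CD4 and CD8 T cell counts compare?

Let's follow a T cell out of the wing vein. EDTA prevents clotting, and in the fresh portion our cell waits a few hours with its CD4 or CD8 still displayed. Its twin meets TransFix, which stabilises its membrane and surface proteins. Over three cold days it cannot divide and has little opportunity to die by apoptosis or internalise its markers. It does settle, so we must remix gently before pipetting.

Could it disintegrate, or become unrecognisable? Fixation can shift scatter and dim some epitopes, and duck antibodies needn't behave exactly like human ones. But to change a count, the cell must vanish or cross a gate boundary. CD4 and CD8 T cells are normally well separated from negatives, so even a twofold dimming should leave most countable. Three refrigerated days is a modest demand on a stabiliser designed for this job, making wholesale loss unlikely.

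Next our cell is diluted, stained for 45 minutes and acquired alongside beads. There is no lysis to rupture it and no supernatant to discard it in. The added fixative could dilute the count, but our overall 1:50 dilution already includes that volume.

We should therefore expect closely matching CD4 and CD8 counts, with birds ranking similarly and paired differences of roughly 10–15%, perhaps slightly lower after storage. Add TransFix promptly and use the same gating logic, adjusting boundaries to the fixed populations. A large discrepancy would point first to mixing, pipetting or gate placement.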